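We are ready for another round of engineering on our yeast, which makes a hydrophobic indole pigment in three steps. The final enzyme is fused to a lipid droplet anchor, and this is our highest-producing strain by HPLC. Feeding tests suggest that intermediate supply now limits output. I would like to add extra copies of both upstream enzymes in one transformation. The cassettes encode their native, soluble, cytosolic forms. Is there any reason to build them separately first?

You can add both at once. Separate builds matter when each addition puts another protein on the droplets. Anchored proteins appear to compete for that surface, and stacking them can leave you below the best single fusion. Labs disagree on how often this happens, so it needs a direct check whenever a second anchor is introduced. Your new cassettes encode cytosolic proteins, however, and the finished strain will still have just one anchored enzyme.

Treat this as ordinary work on precursor supply. Integrate both cassettes at a well-characterized locus and verify the junctions by PCR. Pick at least three independent transformants and grow them beside your current producer, using the same medium, starting density and harvest time. Extract whole cultures so that you recover the pigment held in droplets, and record titer and biomass. Measure the intermediates too if your HPLC method resolves them.

Keep the new strain if titer rises reproducibly and growth remains acceptable. If the last intermediate starts to accumulate, the final step has probably become limiting.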